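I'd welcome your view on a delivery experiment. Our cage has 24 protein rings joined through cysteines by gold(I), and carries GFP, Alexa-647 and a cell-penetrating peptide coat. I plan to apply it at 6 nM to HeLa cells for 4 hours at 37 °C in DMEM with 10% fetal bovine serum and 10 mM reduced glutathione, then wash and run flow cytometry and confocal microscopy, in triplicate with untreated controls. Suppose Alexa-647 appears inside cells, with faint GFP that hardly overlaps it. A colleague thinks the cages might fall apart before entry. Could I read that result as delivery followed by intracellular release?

I start with what holds this cage together, which is gold(I) bridging cysteine sulfurs. Those bonds tolerate a great deal but exchange readily with free thiols. DMEM supplies cystine rather than free cysteine, and 10% serum adds roughly tens of micromolar thiol at most, so I would expect little damage from those alone.

The glutathione is another matter. At 10 mM it matches the upper range in cytosol, the very trigger expected to open the cage. Even allowing roughly a hundred gold atoms per cage, 6 nM gives under 1 μM gold, leaving glutathione in more than ten-thousandfold excess. Oxidation in the medium won't remove that quickly enough, so I expect substantial disassembly while uptake is still getting started.

Peptide-coated, Alexa-labelled rings could then enter on their own, while liberated GFP would be taken up weakly in the fluid phase. That would produce the Alexa signal and faint, separate GFP you describe.

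So I wouldn't read this as intracellular release, because your colleague's explanation is the likelier one. I would omit the glutathione, check cage integrity by native PAGE after 4 hours in each medium, and run deliberately disassembled cages and free GFP alongside intact cages on the cells.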